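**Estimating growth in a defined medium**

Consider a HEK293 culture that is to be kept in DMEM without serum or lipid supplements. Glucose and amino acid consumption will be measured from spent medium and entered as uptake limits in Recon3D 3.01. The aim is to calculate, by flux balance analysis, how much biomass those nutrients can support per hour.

A quick optimisation would credit these nutrients with growth that actually depends on triglyceride entering through a default sink. Without that supply the model makes no biomass, since its real acyl-CoAs cannot form the generic groups Rtotal, Rtotal2 and Rtotal3.

Close sinks and demands, and admit only medium components and oxygen. Add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA, then join the three Rtotal forms by reversible reactions. This restores lipid-free growth. Calculate the HEK293 biomass rate from the amended network.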